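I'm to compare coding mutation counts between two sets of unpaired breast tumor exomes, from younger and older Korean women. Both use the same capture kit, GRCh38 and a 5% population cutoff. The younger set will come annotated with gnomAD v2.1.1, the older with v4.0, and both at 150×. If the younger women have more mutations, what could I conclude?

Each count is a remainder after subtracting a list, and the lists are different editions. A less complete edition leaves a bigger remainder, even from identical starting material.

I might expect both releases to agree on anything as common as 5%, but very common alleles can be wholly absent from the earlier annotation. In pipelines like this, v4.0 removes roughly a quarter more variants. The younger women would keep more inherited variation, and I'd be mistaking that for the biology of early onset.

So I could conclude nothing yet. I'll request unfiltered calls, normalize them, and annotate both sets together, without turning blanks into zeros. Anything above 5% in current gnomAD exomes or genomes, ExAC, 1000 Genomes or Korean panels goes. Running the younger set through both releases should show how much of the gap was annotation. Only a difference that survives identical, current filtering is worth pursuing with matched normals.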